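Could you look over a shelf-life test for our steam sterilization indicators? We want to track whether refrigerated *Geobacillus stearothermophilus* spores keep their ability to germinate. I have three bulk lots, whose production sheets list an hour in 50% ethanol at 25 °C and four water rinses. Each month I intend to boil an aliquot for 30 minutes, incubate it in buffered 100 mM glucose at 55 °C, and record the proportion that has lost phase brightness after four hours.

Drop the boil. Your lots were already activated by ethanol during production. Either treatment works alone, but heating after ethanol can cut sugar-triggered germination to 5% or less despite rinsing, making good stock look expired. Put aliquots straight into your 55 °C assay, alongside sugar-free controls. If your procedure requires boiling, order lots purified only with water.

Few strains have been examined, so compare boiled and unboiled aliquots before setting your baseline. Plate any unresponsive lot on rich agar before calling it dead.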